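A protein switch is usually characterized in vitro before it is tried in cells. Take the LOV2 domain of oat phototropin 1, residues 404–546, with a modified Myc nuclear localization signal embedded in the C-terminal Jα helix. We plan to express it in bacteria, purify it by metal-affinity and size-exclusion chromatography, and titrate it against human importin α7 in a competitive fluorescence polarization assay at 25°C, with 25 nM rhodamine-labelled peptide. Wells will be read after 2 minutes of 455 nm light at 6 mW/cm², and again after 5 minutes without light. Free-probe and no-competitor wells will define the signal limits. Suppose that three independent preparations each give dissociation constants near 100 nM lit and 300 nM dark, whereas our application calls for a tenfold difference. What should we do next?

Let's first ask whether our dark reading is really dark. We read it five minutes after illumination, and we have altered Jα, so slower recovery could leave some lit protein behind and compress the difference.

We can put a number on that. If the true constants were 100 nM and 1,000 nM, an apparent 300 nM would require roughly a quarter of the protein to remain lit. That means a recovery time constant near 220 seconds. Oat LOV2 normally recovers with a time constant of roughly a minute at this temperature, leaving about a percent after five minutes. We would need a three- to fourfold slowing. Large changes usually come from mutations around the flavin, and our insertion leaves that pocket intact, so this is unlikely.

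Could we be underestimating the lit affinity instead? Two minutes at 6 mW/cm² should convert most of the protein, and a prompt read loses little. We would need only about a quarter of it to be lit during measurement to hide a tenfold switch, which would take a delay of over a minute. The green light used to read rhodamine barely excites the flavin, so it won't spoil the dark reading either.

That leaves us with a believable switch of about threefold, most likely because the localization signal is incompletely caged in the dark. Our next step is to redesign it. We need roughly another 0.7 kcal/mol of discrimination, so we can shift the signal's register or embed it further into Jα, preserve the hydrophobic residues that dock on the core, and try helix-stabilizing substitutions such as G528A and N538E where the graft allows. We then screen in the same assay, aiming for a dark constant of at least 1 μM while keeping the lit one near 100 nM.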